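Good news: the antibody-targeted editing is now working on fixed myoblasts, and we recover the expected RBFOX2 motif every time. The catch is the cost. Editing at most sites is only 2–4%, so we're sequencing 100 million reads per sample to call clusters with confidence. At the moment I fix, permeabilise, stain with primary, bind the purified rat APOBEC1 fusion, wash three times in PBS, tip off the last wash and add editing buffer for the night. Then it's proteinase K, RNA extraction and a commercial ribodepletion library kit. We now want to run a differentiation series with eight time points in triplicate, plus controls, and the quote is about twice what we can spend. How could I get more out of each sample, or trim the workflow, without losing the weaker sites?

First, I'd follow cold PBS washes with two quick rinses in cold editing buffer (about 20 mM NaCl), aspirate thoroughly, then edit at 37 °C. Cold and salt can hold purified rat APOBEC1 off during targeting, but leftover PBS may keep inhibiting it overnight, and doubling editing could roughly halve the depth needed. This may not hold for every fusion, so compare both washes by amplicon sequencing of a few strong and weak sites, including no-primary controls.

- Try poly(A) selection only if the RNA is intact and you can sacrifice intronic sites, which matter for RBFOX2.
- Call clusters from pooled samples, then quantify them per replicate. Downsample your existing data to 50 million reads to see what survives.
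- Run controls at only the early, middle and late stages.

If that isn't enough, sequence four time points deeply and cover the rest with targeted capture, keeping the triplicates.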